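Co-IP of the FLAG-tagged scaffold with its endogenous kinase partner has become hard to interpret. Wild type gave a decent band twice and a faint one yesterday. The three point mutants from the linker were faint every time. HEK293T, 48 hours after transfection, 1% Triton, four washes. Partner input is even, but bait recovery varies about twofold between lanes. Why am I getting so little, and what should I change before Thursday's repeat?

My best bet is a weak interaction that falls apart during washing, with uneven bait recovery adding noise. The mutants may really bind less, but you can't tell until wild type is reliable. First, divide partner by recovered bait on your existing unsaturated blots. If yesterday's wild type ratio is normal, capture was the problem.

1. The complex may be dissociating. Try 0.3% NP-40 with 150 mM NaCl, bind fresh lysate for two hours at 4°C and do three quick, cold washes.
2. Bait expression or capture may vary. Blot FLAG in the input and unbound fractions. Adjust DNA if inputs differ; otherwise, use about 20 µl of magnetic beads per milligram of lysate, dispensed with a cut tip.
3. Binding may need phosphorylation. Add fresh fluoride, orthovanadate and protease inhibitors, and harvest at consistent confluence.
4. Excess bait may be saturating the beads while the endogenous kinase is limiting. Halve the DNA and harvest at 24 hours.

Before Thursday, split one wild type plate between the old and gentler conditions if you can. Include empty vector in the repeat, and elute with FLAG peptide if the kinase runs near 50 or 25 kDa.

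If it's still faint, crosslink cells with 1 mM DSP in PBS for 30 minutes, then quench with Tris. Mutants that stay low per unit of bait probably have a real binding defect.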